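An immunologist would naturally assume that depleting Sec22b, a trafficking protein, tests only delivery from the endoplasmic reticulum. Yet it can also nearly eliminate certain endosomes, possibly by misrouting their enzyme IRAP. Because IRAP itself supports antigen presentation, the delivery route may receive too much credit. Whenever functions share machinery, disabling one can disable another.

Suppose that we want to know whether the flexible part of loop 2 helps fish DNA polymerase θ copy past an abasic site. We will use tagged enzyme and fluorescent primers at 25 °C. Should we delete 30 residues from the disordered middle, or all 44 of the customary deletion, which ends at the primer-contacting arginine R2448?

The larger cut takes away two things at once. The flexible body corresponds to the delivery route, and the primer contact to the endosomes lost along with it. Any bypass defect would be charged to the body, inflating its importance.

Choose the interior deletion. The customary one owes its severe defect in hairpin extension to that single hinge arginine, and restoring it brings activity back to roughly normal. Whether bypass behaves likewise is unknown. If you also make the 44-residue deletion for comparison with published work, pair it with a version retaining R2448, and make R2448A in the intact enzyme. Titrate all constructs over a thousandfold range on damaged and undamaged templates, comparing the amounts needed for equal conversion. An active interior deletion and add-back, with an impaired point mutant, would implicate the hinge. Poor bypass by folded deletions that keep the hinges would probably implicate the body.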